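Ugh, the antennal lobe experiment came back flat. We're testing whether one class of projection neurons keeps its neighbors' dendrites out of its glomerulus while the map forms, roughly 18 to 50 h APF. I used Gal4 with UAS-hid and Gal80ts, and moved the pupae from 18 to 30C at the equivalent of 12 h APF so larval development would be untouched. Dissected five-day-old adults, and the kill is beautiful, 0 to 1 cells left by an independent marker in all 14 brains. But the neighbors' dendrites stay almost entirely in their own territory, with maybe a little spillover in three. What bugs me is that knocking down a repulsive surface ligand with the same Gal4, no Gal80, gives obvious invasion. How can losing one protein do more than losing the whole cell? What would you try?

My best bet is that the cells were removed too late. Gal80ts repression takes hours to lift, hid then has to accumulate, and dendrites linger until they're cleared. In the pupal brain this can take days, even when the adult kill is nearly perfect. You allowed about six hours, and pupae also develop faster at 30C, so ligand-bearing membrane could have persisted through your whole window. The knockdown had a head start, and an empty adult glomerulus says nothing about when the cells went.

The lag may differ in your neurons, so I'd repeat the same shift and dissect about six brains each at the equivalents of 18, 24, 36 and 50 h APF, using your independent marker, cleaved Dcp-1 and a label for the neighbors. Coexpress membrane GFP to look at dendrites as well as somata, and compare its signal, divided by a neuropil counterstain, with same-stage no-hid controls. The result separates the main possibilities:

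- If dendrites persist into the window, fix the timing. Aim to have hid on at least a day and a half before 18 h APF, plus time for Gal80 to lift, so shift a day or more before wandering, and add reaper to speed the kill. Also try hid without Gal80, which best matches the knockdown, provided the animals survive and the neighbors are born normally. Choose whichever leaves the least membrane during the window while preserving the rest of the lobe.
- If the cells and their dendrites are gone by 18 h and the neighbors stay put, the knockdown may act elsewhere. Without Gal80, it also hits any cells that express the driver earlier. Check the driver's history with G-TRACE, run the RNAi under your Gal80ts regime, and confirm with a second hairpin or mutant clones.
- If both the early kill and the knockdown hold up, the difference may be real. Dendrites lacking the ligand remain as a surface to mix with, whereas ablation may shrink the territory and leave nothing to invade. Measure glomerular volume and see whether the partner receptor axons still occupy it. Knockdown plus early ablation tests this, since invasion should disappear if it needs the cells.

Transient invasion that is later corrected would also show up in that time course. Keep no-hid controls at the same temperatures and score blind before making anything of the three spillovers. If hid can't be made fast enough, try an earlier driver or diphtheria toxin A, checking clearance the same way.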